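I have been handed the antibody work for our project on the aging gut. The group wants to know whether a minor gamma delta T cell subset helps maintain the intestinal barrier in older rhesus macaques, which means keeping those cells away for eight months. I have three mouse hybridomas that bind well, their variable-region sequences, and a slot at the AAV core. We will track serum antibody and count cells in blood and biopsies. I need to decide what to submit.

The first instinct of most colleagues would be to make the frameworks rhesus and perhaps add an immunosuppressant. But grafting could cost me affinity, and the drug would act on the very T cells we are studying. The fear behind both comes largely from vectored HIV antibodies, whose unusually heavy mutation correlates with anti-drug antibodies (ADA). Their record may say little about my clones. Mouse variable domains can keep working in a macaque for many months, so I will pilot them as they are.

I will align each clone to its own mouse germline and favor the least mutated. Its variable domains go onto rhesus constant regions, with an IgG1-LS heavy chain tagged at the C terminus. The cassette gets a CMV enhancer/chicken beta-actin promoter and a furin-P2A linker between chains. Three miR-142 target sites go in the 3′ untranslated region to reduce expression in antigen-presenting cells. Before packaging, I will test each chain in native and codon-optimized form, keep the most productive pairing, and check that it still binds.

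I need AAV9-seronegative animals in which every target allotype is recognized. Each will get AAV9 at 3 × 10^12 genome copies/kg, divided among six muscle sites, with no immunosuppression.

I should warn the team that antibody will probably crest at around a month and a half and then settle lower, with a small ADA rise near the crest. I will reopen the grafting or drug question only if ADA climbs while antibody collapses and the subset returns. Tag staining will tell me whether apparently missing cells are merely coated. I will also check other lineages with this receptor, and expect gut depletion to be less complete than blood depletion.

Support for this design is narrow, and my target and these older, uninfected animals lie outside it. The pilot must therefore run the full eight months.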